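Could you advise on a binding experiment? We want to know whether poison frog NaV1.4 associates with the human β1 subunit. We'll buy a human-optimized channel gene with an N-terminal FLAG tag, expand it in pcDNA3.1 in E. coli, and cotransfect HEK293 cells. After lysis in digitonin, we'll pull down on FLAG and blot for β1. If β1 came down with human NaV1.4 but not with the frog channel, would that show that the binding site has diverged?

Not by itself. You would be inferring a property of a protein from the sequence you ordered, although a round of bacterial copying lies between the two. Long coding sequences can lose pieces at that stage, probably because the cells carrying damaged copies multiply faster. Tuning codons for the eventual host doesn't necessarily prevent it.

With your tag at the front, a truncated frog channel could still stick to the beads while lacking the region that binds β1. That would push you towards a false negative, and an evolutionary explanation for a cloning artefact. The human control can't vouch for a different plasmid.

For poison frog NaV1.4, expect rearrangement even after standard optimization. What stabilizes it, in the few cases known, is a synthetic gene that encodes the same protein while sharing as few bases as possible with the native one. Since you haven't ordered yet, design it that way: use the most different synonymous codons, remove any repeats or promoter-like motifs this creates, and decline the supplier's automatic optimization. Digest and fully sequence the DNA that you'll transfect. Even a stable gene may express weakly, so confirm comparable amounts of full-length channel on the beads before interpreting absent β1.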